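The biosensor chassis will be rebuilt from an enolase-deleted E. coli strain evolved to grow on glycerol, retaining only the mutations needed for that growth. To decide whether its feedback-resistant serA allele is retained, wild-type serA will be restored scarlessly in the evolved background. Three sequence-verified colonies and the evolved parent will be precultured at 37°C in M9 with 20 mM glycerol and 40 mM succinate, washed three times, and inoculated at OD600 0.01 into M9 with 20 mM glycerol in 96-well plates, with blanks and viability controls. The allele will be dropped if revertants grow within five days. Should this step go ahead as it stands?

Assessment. Without enolase, glycerol carbon reaches 3-phosphoglycerate but cannot continue directly to phosphoenolpyruvate. A feedback-resistant SerA plausibly opens a bypass through serine, which is deaminated to pyruvate. Restoring the wild-type allele tests that dependence directly, provided that growth reflects the genotype constructed.

Succinate carryover could imitate growth, but three washes leave very little, and internal reserves would support only a doubling or so from OD600 0.01. Evaporation over five days is a nuisance that would hardly make a stationary well resemble a grown culture. Failure caused by editing damage or dead inocula is adequately covered by three colonies and the viability controls.

The more serious issue is the nature of the revertant. It retains every other adaptation to glycerol and may be just one mutation from growing again. That mutation need not recreate the original, because many changes in the SerA regulatory domain weaken serine inhibition. Each well receives roughly a million cells, drawn from a much larger preculture whose glycerol could already favour such variants. Sequencing the starting colonies would not reveal them. A single cell doubling every four hours produces visible turbidity in about four days, and a small existing subpopulation would do so sooner. Growth within five days could therefore mean either that the allele is dispensable or that its function is so necessary that it evolved again. The stated rule drops it in both cases, risking a rebuilt chassis that cannot grow.

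Escape is not certain, but it is plausible enough that the step should proceed only with a revised decision rule. Cells from positive wells should have serA resequenced and be passaged once into fresh glycerol medium beside the parent. The allele should be dropped only if all three revertants grow consistently across wells, remain wild type at serA, and repeat their original kinetics on passage. Late or scattered growth that accelerates on transfer indicates suppressors, and the allele should then be retained.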